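Can adding more of a compound shrink its effect? The binding of soap-like molecules to bacterial surface lipids is measured by the brightening of a displaced dye. That signal can peak early and then decline, probably because clusters of compound and lipid trap and dim the dye.

Flavonols, a group of plant compounds, can stop Staphylococcus aureus growing at moderate concentrations yet permit growth at higher ones, perhaps because they precipitate. Both cases involve materials inclined to cluster, and both are underrated at high doses, though their mechanisms may differ.

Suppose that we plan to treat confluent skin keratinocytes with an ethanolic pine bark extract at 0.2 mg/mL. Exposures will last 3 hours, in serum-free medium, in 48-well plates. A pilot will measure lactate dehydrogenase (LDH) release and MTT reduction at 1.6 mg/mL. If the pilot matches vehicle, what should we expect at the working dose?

The forecast rests on one concentrated sample of partly water-insoluble material. Responses to such material need not rise steadily, so a quiet top dose may lie beyond a peak. The extract corresponds to the flavonol, and LDH to the dye signal. We risk underestimating injury and attributing its consequences to a specific action.

Expect anything from no damage to heavy leakage. On intestinal monolayers, ethanolic extracts can give a bell-shaped LDH curve, possibly through precipitation, with damage four to eight times below an apparently harmless dose. Whether keratinocytes and pine bark behave this way needs testing.

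1. Prepare twofold dilutions in ethanol and add equal volumes to medium, giving 0.025–1.6 mg/mL.
2. Read cell-free absorbance before and after a brief, slow spin. A percentage loss that grows with dose indicates precipitation.
3. Measure LDH at 3 hours, scaling vehicle to 0% and full lysis to 100%.
4. Accept 0.2 mg/mL only if it and all lower doses stay under 10%. Never let healthy MTT overrule leakage.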